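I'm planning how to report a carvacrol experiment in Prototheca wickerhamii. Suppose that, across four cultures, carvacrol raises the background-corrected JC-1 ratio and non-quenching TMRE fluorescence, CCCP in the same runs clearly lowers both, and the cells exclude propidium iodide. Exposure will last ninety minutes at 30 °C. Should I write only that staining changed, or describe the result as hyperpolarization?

You would be inferring a direction from an indirect signal in an unusual organism, which can go wrong when the signal's meaning is simply imported from other cells. In P. wickerhamii, CCCP can raise the JC-1 ratio, for unknown reasons, so an increase alone might be mistaken for a gain in potential.

That mistake requires a dye whose response is untested or misbehaves under your conditions. In the outcome you describe, a known depolarizer lowers the ratio in the same cells and runs. A second probe passes the same test and agrees about carvacrol. The limited evidence of reversal elsewhere does not override those controls.

If that is how it comes out, call it hyperpolarization. Report each culture's ratio relative to vehicle, show the CCCP and TMRE results beside it, and use the conventional interpretation.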